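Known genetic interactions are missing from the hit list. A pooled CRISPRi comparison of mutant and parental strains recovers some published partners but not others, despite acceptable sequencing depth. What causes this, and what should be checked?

Most often, the missing genes were knocked down too strongly or too weakly to show a difference. Start by plotting their individual guide fitness values in mutant against parent, which separates most of these causes.

1. If guides drop out in both strains, the measurement has hit its floor. Use an earlier sample, less inducer or mismatched guides.

2. If guides do nothing in either strain, knockdown may be insufficient, especially where the published result used a deletion. Check guide position and strand, measure repression by RT-qPCR, and try better guides.

3. If only a few guides differ, gene-level averaging may be burying them. Rescore using guides of intermediate effect, and check whether count filters removed the gene. In a titration library, very sensitive genes may differ only with their weakest guides, which barely changes the area between curves. Also compare fitted fitness at zero predicted strength, check that several weak guides agree, and keep hits from either score.

4. If replicates scatter, suspect a bottleneck, which sequencing depth cannot repair. Check starting counts and keep at least 500 cells per guide at every step.

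5. If the whole library shifts off the diagonal, the strains probably differ in generations or CRISPRi strength. Normalize to non-targeting controls and doublings, then score deviations from the overall trend.

6. If the data are clean but the strains agree, compare your medium, background and readout with the published ones. In bacteria, also check for polar effects on operon neighbors.

For a direct test, grow both strains with individual guides against two or three missing partners across an inducer series, including a recovered partner and a non-targeting control. An interaction here points to screen design or scoring. If none appears, try the published allele under the published conditions.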